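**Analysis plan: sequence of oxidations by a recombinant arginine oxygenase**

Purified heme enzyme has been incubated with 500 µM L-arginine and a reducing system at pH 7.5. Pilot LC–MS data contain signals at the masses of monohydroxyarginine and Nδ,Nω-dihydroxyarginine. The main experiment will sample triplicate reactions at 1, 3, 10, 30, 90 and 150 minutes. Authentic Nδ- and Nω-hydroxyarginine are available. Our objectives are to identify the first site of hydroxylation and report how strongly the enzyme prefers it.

Dihydroxyarginine can lose a hydroxyl in the absence of enzyme, regenerating a singly hydroxylated compound. The raw isomer ratio may therefore reflect product decay as well as enzyme preference. A no-enzyme control cannot separate the two because it generates no dihydroxyarginine. We will assign neither order nor selectivity until the quenched samples have been aged and remeasured.

**Initial measurement.** Each aliquot will be quenched, spiked with internal standard, cleared of protein and injected 15 minutes after quenching. Reactions will be staggered to allow this. Because the isomers may coelute, we will quantify them through diagnostic MS/MS fragments verified with the authentic compounds.

**Primary test.** The same supernatants will stand capped at room temperature and be reinjected at 4, 24 and 168 hours. After normalization to the internal standard, any isomer that increases while dihydroxyarginine decreases will be classed as having a nonenzymatic source.

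**Size of the contribution.** We will fit the dihydroxy concentration during storage to D(t) = D₀exp(−kt). For each isomer, f will equal concentration gained divided by D lost. The amount attributable to breakdown in a fresh sample will be estimated as f·k·∫D dt, integrating from the start of the reaction to injection. A clear excess will suggest an additional source. If the dihydroxy response cannot be calibrated, we will report only the direction of change.

**Confirmation.** Each monohydroxy isomer will be supplied in place of arginine to test for onward conversion. We will also examine the earliest samples, where a breakdown product should trail dihydroxyarginine.

**Reporting.** If Nδ leads and decay accounts for Nω, the scheme will run from arginine through Nδ-hydroxyarginine to dihydroxyarginine. A dashed arrow to Nω-hydroxyarginine will mark proposed nonenzymatic breakdown. A direct Nω route will require independent evidence.

**Limitations.** Prior support is correlational and confined to one enzyme. Disappearance over a week does not establish the loss within hours, and stability may differ in the active reaction. Minor direct Nω hydroxylation may remain possible.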